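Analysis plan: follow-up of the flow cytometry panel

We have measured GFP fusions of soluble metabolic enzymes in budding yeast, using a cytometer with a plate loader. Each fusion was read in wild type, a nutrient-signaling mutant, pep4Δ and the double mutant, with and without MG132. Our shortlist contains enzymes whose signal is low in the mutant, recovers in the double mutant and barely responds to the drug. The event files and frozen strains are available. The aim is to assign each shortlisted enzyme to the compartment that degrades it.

Recovery of fluorescence will not be enough for an assignment. The cytometer sums signal over the cell, and removing Pep4 can restore a protein almost fully without any sign that it enters the vacuole. Altered amino acid pools and TORC1 activity might remove a phosphorylation that marks it for destruction elsewhere. This explanation is untested and its frequency is unknown, so each enzyme will be assessed separately.

1. Location will be the primary outcome. We will stain all four genotypes with CMAC and quantify vacuolar and cytoplasmic GFP separately by microscopy. A direct substrate should build up in vacuoles that lack Pep4.

2. Delivery will be tested in the signaling mutant with Pep4 intact. Because GFP withstands vacuolar proteases, we will look for luminal signal and a band near 27 kDa on anti-GFP blots. The ratio free GFP / (free GFP + full-length fusion) should exceed the wild-type value and drop in the double mutant. A tagged, endocytosed transporter will be the positive control.

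3. Extracts from each genotype will be run with and without phosphatase treatment. Reduced phosphorylation after PEP4 deletion will flag a possible effect upstream of degradation.

4. We will plot full fluorescence distributions for independent cultures, since a mean can conceal recovery confined to some cells.

5. We will verify that MG132 stabilizes a known proteasome substrate, then perform a cycloheximide chase in the double mutant. Continued decay will prompt a block of both pathways. Untreated levels will also be compared, because cycloheximide activates TORC1.

An enzyme will be classed as degraded in the vacuole only if recovery comes with vacuolar accumulation and Pep4-dependent GFP release. Cytoplasmic recovery will be recorded as dependent on vacuolar protease function, possibly indirectly, with the site unresolved. Enzymes with cytometry data alone will be listed as compatible with either a direct or an indirect effect.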